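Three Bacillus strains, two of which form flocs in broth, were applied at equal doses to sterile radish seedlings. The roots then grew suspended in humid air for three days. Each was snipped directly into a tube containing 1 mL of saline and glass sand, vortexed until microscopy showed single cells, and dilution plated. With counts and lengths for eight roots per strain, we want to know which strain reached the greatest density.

Follow the cells from root to plate. A root of length L carries N culturable cells, of which a fraction f reaches the tube. They are dispersed in volume V and diluted by a factor D, and volume v is plated. The expected colony number is c = N × f × v ÷ (V × D). Rearranging gives N/L = c × D × V ÷ (v × L × f).

The troublesome term is f. When roots are lifted from liquid and rinsed, floc formers can leave most of their biofilm behind. Then f is unknown and differs among strains, which calls for imaging around the rinse and testing spread to sterile seedlings.

These roots, however, went straight from air into the tube. Nothing was rinsed away, and whatever detached in the saline stayed in the sample. Thus f is effectively one, and microscopy has confirmed dispersal.

The ordinary calculation follows: colony-forming units per mm = c × D × V ÷ (v × L). Average the log values for each strain and compare the means with their confidence intervals.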